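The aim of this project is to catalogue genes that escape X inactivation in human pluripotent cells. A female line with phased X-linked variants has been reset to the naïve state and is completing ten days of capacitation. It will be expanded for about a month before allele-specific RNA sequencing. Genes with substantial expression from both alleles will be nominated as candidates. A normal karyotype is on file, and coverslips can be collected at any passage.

**Rationale.** A gene reactivated by erosion of the inactive X looks like an escape gene in sequencing data, and a normal karyotype cannot distinguish them. The catalogue therefore depends on preserving silencing during expansion.

**Medium.** We will expand in E8. XAF (XAV939, Activin A and FGF2) continues the Wnt inhibition of capacitation, but erosion is expected to be faster in it, with XIST potentially gone in under two months. The cause is unknown.

**Procedure.**

1. When capacitation ends, we will bank cells, extract baseline RNA and fix coverslips.
2. Cells will grow on Geltrex in 5% oxygen with daily feeding. We will passage with 0.5 mM EDTA, adding 10 µM ROCK inhibitor for 24 hours. These handling choices have no established effect on erosion.
3. Every few passages, we will compare XIST with baseline by quantitative PCR. This cannot prove inactivation, since naïve cells also express XIST.
4. At baseline, three weeks and harvest, we will combine H3K27me3 immunostaining with XIST and XACT RNA-FISH.
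5. Nuclei with overlapping XIST and H3K27me3 will be scored as having an inactive X. The eroded fraction will be the number lacking both and showing biallelic XACT, divided by all nuclei scored. XACT alone will never exclude a sample, because it can linger after inactivation.
6. We will harvest as early as possible, restarting from the bank if that fraction keeps increasing.

**Calling escape.** We will not assume random inactivation. Because a mixture of cells silencing different X chromosomes also appears biallelic in bulk, candidates must show two nascent RNA-FISH signals in nuclei retaining both inactivation markers.

**Limits.** Support for the medium choice is slim, so we will follow a portion of the batch in XAF. Prolonged E8 culture also erodes. Imprinted genes will not serve as monoallelic controls, because resetting erases most imprints.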